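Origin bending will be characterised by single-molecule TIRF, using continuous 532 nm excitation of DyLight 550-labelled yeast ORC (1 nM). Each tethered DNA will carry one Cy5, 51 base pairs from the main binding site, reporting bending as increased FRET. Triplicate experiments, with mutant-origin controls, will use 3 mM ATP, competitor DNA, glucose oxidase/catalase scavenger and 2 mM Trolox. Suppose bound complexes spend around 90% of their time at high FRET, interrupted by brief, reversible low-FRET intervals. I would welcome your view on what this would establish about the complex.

The interpretation depends on whether low FRET means that the dyes have moved apart or that the acceptor has stopped working. Single-laser FRET was largely established on small, doubly labelled molecules, and relies on one donor staying with one active acceptor. Your acceptor is fixed to the DNA, but your donor arrives on a protein, so both conditions deserve a look.

Cy5 bleaching would lower FRET, but it is essentially permanent and there is only one Cy5 per DNA. It therefore cannot explain intervals that return to high FRET. Blinking is reversible and would be a serious alternative with oxygen removal alone, but 2 mM Trolox suppresses it strongly. Cy5 would need to be dark for about a tenth of the time to explain your result, far more than expected in this buffer. A short recording with direct red excitation would measure any residue.

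ORC could also leave and be replaced, but departure removes the donor signal, whereas unbending raises donor emission as acceptor emission falls. At 1 nM, replacement within a frame should be rare. Scoring only intervals with continuous, single-ORC total fluorescence deals with this.

Provided the mutant origin largely loses these stable high-FRET events, your reading stands: origin-bound ORC holds the DNA bent for about 90% of the time and briefly relaxes to a less bent state without dissociating. That is a ratio of about 9 to 1, favouring bending by roughly 2 kT under these conditions, and the dwell times give the opening and rebending rates within your time resolution. Exclude terminal low-FRET stretches as possible bleaching. Transient release of the distal DNA contact while the main site stays bound is the natural explanation, although one dye pair does not give a bend angle or show that the DNA becomes fully straight.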